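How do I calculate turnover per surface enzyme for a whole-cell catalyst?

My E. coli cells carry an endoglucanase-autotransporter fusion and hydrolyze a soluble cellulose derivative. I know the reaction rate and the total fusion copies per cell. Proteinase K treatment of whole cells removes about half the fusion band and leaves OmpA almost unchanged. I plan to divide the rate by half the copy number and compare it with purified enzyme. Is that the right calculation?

Your denominator is still undetermined. Troublesome fusions can admit protease to the periplasm, halving internal protein while OmpA looks fine. Counting that loss as display would understate turnover.

Blot the same samples for soluble periplasmic SurA, then calculate treated/mock ratios for fusion (F) and SurA (S). If they are similar, you have no demonstrated surface pool to divide by. If F is clearly smaller and unpermeabilized cells stain for the enzyme, multiply total copies by 1 − F/S. Label the resulting turnover approximate, because this unvalidated correction assumes equal internal losses.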